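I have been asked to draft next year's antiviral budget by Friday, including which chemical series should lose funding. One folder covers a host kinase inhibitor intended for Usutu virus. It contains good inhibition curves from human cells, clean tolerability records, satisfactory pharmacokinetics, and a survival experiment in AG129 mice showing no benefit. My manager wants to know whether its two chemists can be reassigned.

The only animal efficacy data come from AG129 mice, which have no type I or II interferon receptors, and this drug acts on the host. Nothing in the folder connects the kinase to interferon, but that does not rule out a dependence. If I cut the series now, I could be cutting it because the mice were unable to respond.

The first item to fund is therefore a comparison in bone marrow macrophages from AG129 and wild-type mice. I will request drug and vehicle under matched conditions, at concentrations that spare viability, with viral RNA and infectious titer as readouts.

AG129 cells may produce much more virus, so I need log10(vehicle titer / treated titer) within each genotype, followed by a test of the genotype-by-treatment interaction. I must also see enough replication in wild-type controls for inhibition to be detectable.

The staffing decision then branches. If both genotypes respond, the failure at good exposure is credible, and I can recommend reassignment. If neither responds, the original activity may be specific to certain cells. If only wild-type cells respond, the decision stays open.

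For that last branch, I will reserve money for three things. Receptor blockade or knockouts on a matched background would separate interferon from other strain differences. Primary human cells would test efficacy with signaling intact. An immunocompetent model of another virus could add support, though it could not establish Usutu efficacy. Finally, reversing the kinase inhibition would check the mechanism, with a group receiving only the reversing treatment in case it protects by itself.

I should also reread the survival statistics. A slightly earlier median death would not establish harm, but significantly worse disease would count against the series regardless.

The evidence for this kind of false negative is thin, so our own cells must guide us. My budget entry will read, "Unresolved in vivo. Fund the macrophage comparison before changing staffing, and do not advance yet."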